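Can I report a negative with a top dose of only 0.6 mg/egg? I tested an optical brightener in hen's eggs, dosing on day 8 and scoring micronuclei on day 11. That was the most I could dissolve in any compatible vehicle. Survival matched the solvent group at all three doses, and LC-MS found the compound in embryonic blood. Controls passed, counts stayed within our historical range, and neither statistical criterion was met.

Yes, report it as negative up to the solubility limit. A top dose under 1 mg/egg calls for a day-9 retest when embryo deaths set that limit and micronuclei stay flat, because older embryos may tolerate more. Your embryos survived normally. Solubility set your limit, and waiting a day will not dissolve any more brightener.

With neither toxicity nor micronuclei, you do need analytical evidence that the compound reached the embryo, and your blood measurement supplies it. Include that with the solubility data and keep your day-8 result.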